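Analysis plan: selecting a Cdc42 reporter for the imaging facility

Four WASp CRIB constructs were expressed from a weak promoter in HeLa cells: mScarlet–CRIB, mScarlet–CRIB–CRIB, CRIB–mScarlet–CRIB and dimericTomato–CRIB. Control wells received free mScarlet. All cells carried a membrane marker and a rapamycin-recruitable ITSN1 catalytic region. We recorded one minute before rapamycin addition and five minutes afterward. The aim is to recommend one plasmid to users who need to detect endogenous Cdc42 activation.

Eligibility will be decided from the frames preceding rapamycin. Each construct will be compared with free mScarlet, and any with pronounced edge enrichment will be set aside. Ranking by final membrane brightness could reward mScarlet–CRIB–CRIB, because back-to-back WASp domains occupy the membrane without stimulation, weak promoter notwithstanding. Support for this behavior is limited to qualitative observation of one construct, so our own baseline images will settle the exclusion.

For eligible designs, the primary outcome will be the percentage of cytosolic signal lost, calculated per cell as 100 × (1 − after/before) following background subtraction. We will use dim cells, since surplus unbound reporter conceals movement. A response will count only if the membrane-to-cytosol ratio increases and the marker rules out a shape change.

We expect the sandwich and dimer to partly escape prelocalization and to lose about a fifth and nearly a third of their cytosolic signal, respectively, against about a seventh for the single domain. The leading candidate will be tested with Rac and Rho activators and nuclear-anchored active GTPases before release.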